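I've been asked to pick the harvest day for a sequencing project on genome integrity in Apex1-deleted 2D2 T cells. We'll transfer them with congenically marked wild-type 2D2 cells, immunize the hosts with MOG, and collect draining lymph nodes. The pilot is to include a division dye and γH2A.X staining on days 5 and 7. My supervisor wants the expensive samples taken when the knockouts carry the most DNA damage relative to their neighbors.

The natural first move is to choose the day with the highest knockout-to-wild-type γH2A.X ratio. That could send me to the wrong day, or persuade me that there is no damage to study. Healthy responding cells are already bright, and Apex1-deleted cells in lymph nodes can be dimmer even while abasic sites pile up.

So the pilot needs a lesion measurement. I'll transfer 2 million cells of each genotype one day before immunization and add a day 4 harvest. On each candidate day, I'll sort both genotypes into 0, 1–2 and more than 2 divisions, extract DNA and quantify abasic sites with an aldehyde-reactive probe. Then I'll subtract the wild-type value from the knockout value for the same host and division group.

Since the staining result varies from lab to lab, I'll check our own direction in live cells, early and late, both overall and matched for division and DNA content. Naive and activated wild-type cells will be my staining controls.

I'll book the sequencing harvest for the day when dividing knockouts show the largest excess of abasic sites.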